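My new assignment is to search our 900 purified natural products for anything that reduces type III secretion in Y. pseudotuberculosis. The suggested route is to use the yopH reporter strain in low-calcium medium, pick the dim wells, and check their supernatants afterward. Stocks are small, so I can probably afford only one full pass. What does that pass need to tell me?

It needs to tell me how much protein gets out. "Anything" includes compounds that take secretion down by 30–50%, and those can look just like DMSO on the yopH reporter. Perhaps feedback to the promoter needs a stronger block, or perhaps only certain blocked steps trigger it. In both cases, checking dim wells alone would never show me what I had thrown away.

I'll therefore need the YopM–β-lactamase strain, pregrown in low calcium at 26 °C. Each well of a 384-well plate gets 25 µl of culture with 50 µM compound or just DMSO, followed by two hours at 37 °C. After a five-minute spin, I'll combine 10 µl each of supernatant and 500 µg/ml nitrocefin, then read at 490 nm half an hour later. Replicate scatter will determine my cutoff.

I must save enough material to check toxicity and β-lactamase inhibition, and to compare several Yops on gels. I'm spending my one pass on secretion, for all 900.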